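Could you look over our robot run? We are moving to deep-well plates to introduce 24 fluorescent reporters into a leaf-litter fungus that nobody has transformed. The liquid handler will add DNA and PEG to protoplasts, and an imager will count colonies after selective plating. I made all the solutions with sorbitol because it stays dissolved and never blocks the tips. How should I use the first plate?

Your sugar was chosen for easy dispensing, yet it can decide whether any transformants appear. Spend the first plate on one reporter, crossing sorbitol, sucrose and mannitol with 20%, 40% and 60% PEG4000 in triplicate wells. Use 200 g/L sugar in both the protoplast buffer and its matching PEG solution, keeping cells, DNA and agar identical. Mannitol will be near saturation, so dissolve it warm and check the cooled reservoirs for crystals. Keep it in, since it may be the only sugar that works. Program whichever combination yields the most transformants.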